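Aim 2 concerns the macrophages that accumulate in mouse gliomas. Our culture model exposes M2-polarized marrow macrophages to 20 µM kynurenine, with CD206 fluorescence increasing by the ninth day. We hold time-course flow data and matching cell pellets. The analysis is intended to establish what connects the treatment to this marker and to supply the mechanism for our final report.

Because this delay allows macrophages to generate quinolinate, the likely mediator, existing data cannot assign the response to the aryl hydrocarbon receptor. We will first cross treatment (vehicle, kynurenine or equimolar quinolinate) with kynurenine 3-monooxygenase inhibition (UPF648 or solvent). Crediting quinolinate requires three findings under inhibition: its measured production falls, kynurenine's CD206 effect fades, and supplied quinolinate remains effective. Meeting these criteria will trigger antagonist and knockdown tests of the still tentative NMDA receptor/Foxo1/PPARγ pathway. An undiminished kynurenine effect despite confirmed inhibition will favor direct action or other metabolites.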